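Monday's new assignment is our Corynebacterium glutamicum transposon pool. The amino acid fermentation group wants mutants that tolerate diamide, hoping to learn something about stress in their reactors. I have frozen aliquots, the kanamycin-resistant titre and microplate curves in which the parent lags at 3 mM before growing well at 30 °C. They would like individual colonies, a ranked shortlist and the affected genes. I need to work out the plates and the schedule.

The usual move would be to pour plates at 3 mM, but recovery in broth doesn't show that one cell can grow at that dose. A well full of cells probably uses up the diamide, while agar keeps resupplying it to scattered cells. Even a fifth of the broth dose could leave me with nothing. A tenfold reduction is a reasonable start for heat-shocked B. subtilis, but I have to check it for this organism.

1. I'll pilot 0, 75, 150, 300, 450 and 600 µM on fresh plates, protected from light and unnecessary heat. Pretreatment, kanamycin and inoculum will match the real screen.
2. I'll choose the dose giving discrete colonies without satellites at about 40 hours, checking that this is long enough for the diamide-free controls. This decision matters most, because halving the dose may admit weak colonies and doubling may stop everything. If only controls grow, I'll lower the dose. Waiting longer invites spontaneous mutants.
3. I'll size the screen from kanamycin-only counts: cells screened = CFU/mL × mL per plate × number of plates. Siblings make that an upper bound on independent insertions. The pilot yield will tell me how much picking to expect.
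4. I'll pick at roughly 16, 24 and 40 hours onto kanamycin plates without diamide, adjusting for this species' growth.
5. I'll retest everything, since most picks may behave like the parent. Each well gets 10 µL of overnight culture, at consistent density, in 200 µL of our broth with 3 mM diamide. I'll record time to OD600 0.5 over 30 hours.
6. With at least three parental wells per plate, I'll shortlist mutants more than one standard deviation faster than the parental mean, ranking by mutant time divided by parental time.
7. I'll map insertions and test clean deletions at several doses, since the order may change.

The fermentation group will still need separate tests for other oxidants and for amino acid yield.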